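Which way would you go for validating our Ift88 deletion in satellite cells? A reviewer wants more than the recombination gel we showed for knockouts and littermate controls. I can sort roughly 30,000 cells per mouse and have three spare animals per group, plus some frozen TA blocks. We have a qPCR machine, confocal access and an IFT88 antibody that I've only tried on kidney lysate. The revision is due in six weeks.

I'd do qPCR on sorted cells and count cilia by confocal, which shows both loss of the transcript and its functional consequence. Skip the western, since 30,000 satellite cells give very little protein.

- For qPCR, use all three mice per group after your usual tamoxifen course and washout. Sort straight into lysis buffer and use a low-input RNA kit with DNase. Put one primer inside the floxed exons, because a shortened transcript may persist, and include two reference genes and a no-RT control.
- For cilia, isolate EDL fibers from those same mice and stain for Pax7, ARL13B and a centrosome marker such as gamma-tubulin. Score 50 to 100 cells per mouse blind from z-stacks, treating each mouse as one replicate.

If any littermate controls are Cre-positive flox/+, replace them with Cre-positive +/+ mice or report them separately, since losing one Ift88 copy can reduce satellite cell ciliation and make your knockout look weaker.

Start any dosing now and test the primers while you wait, aiming to harvest by week four. Try the TA blocks this week too. They could add animals or replace the fibers, although cilia are harder to score in sections, especially from tissue frozen unfixed.

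If the reviewer specifically wants protein, try the IFT88 antibody on control fibers. Signal at the cilium and its base that disappears in knockouts would make a good extra panel, but give it only a week, since antibodies that blot well often stain poorly.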